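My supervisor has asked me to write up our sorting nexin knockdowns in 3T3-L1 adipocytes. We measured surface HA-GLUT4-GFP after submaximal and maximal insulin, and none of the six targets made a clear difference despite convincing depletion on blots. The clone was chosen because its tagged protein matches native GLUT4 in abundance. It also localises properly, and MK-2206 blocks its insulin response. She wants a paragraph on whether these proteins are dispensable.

Matching native abundance means these cells carry twice the normal GLUT4. That may or may not matter, since extra protein, tags, promoter and normalisation have not been disentangled, and the evidence is limited to one construct. But I know a clone this convincing can miss real knockdown phenotypes. MK-2206 only tells me that it detects acute Akt inhibition.

So I will thaw the parental cells, repeat all six knockdowns and label endogenous GLUT4 with LM048, live, cold and glucose-free, before fixing.

Alongside, both lines will get about ten reference siRNAs, including Rab10, Stx16, Trarg1, Stx6 and Vps45, with blots to confirm equal depletion. I will co-stain surface transferrin receptor as my second endogenous cargo. For each dose and cargo, I will calculate knockdown over non-targeting signal and fit clone response = intercept + slope × parental response.

I can trust the clone if its GLUT4 slope approaches one with ordinary replicate scatter. If that slope is flat and the receptor's is near one, I will blame the reporter. If both are flat, I will examine transfection and noise. Today's paragraph can say only that HA-GLUT4-GFP did not change.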